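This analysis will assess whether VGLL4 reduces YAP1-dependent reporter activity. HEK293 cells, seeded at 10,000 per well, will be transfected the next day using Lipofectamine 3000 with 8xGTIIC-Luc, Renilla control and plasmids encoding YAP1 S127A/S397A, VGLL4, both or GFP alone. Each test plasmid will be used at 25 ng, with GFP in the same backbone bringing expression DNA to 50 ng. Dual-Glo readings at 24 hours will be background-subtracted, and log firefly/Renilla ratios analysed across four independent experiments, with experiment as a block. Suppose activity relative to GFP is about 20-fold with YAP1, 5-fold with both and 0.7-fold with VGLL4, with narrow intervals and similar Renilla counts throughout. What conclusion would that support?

The key comparison is YAP1 plus GFP against YAP1 plus VGLL4, where activity falls from 20-fold to 5-fold, a reduction of about 75%.

A second plasmid could in principle lower activity by competing for uptake or expression machinery. Here, however, both conditions contain 25 ng of YAP1 plasmid and 25 ng of a second plasmid, with GFP in the same backbone, so that burden is already matched. VGLL4 would have to impose a much greater burden than GFP, enough to cut output fourfold while leaving Renilla untouched, which is unlikely at these modest doses. Similar Renilla counts also argue against toxicity or a shifting denominator.

General suppression of the firefly reporter is also a poor explanation. VGLL4 alone leaves 70% of basal activity, whereas it leaves only 25% of YAP1-driven activity, and the small basal fall fits inhibition of endogenous YAP/TAZ.

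The data would support the conclusion that VGLL4 reduces YAP1-driven TEAD reporter activity about fourfold in HEK293 cells, with inhibition incomplete at this dose. Because the S127A/S397A mutant is inhibited, the effect does not require phosphorylation at those two sites. This fits competition for TEAD, although the assay does not itself establish that mechanism.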